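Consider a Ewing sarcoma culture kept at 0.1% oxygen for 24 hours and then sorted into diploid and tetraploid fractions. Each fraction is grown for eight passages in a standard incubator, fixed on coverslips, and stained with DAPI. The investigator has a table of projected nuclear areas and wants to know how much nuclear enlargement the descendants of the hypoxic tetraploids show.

Most people would first divide by the sorted diploids' median. Yet those cells also experienced hypoxia, and their descendants can develop enlarged nuclei in normal oxygen, pushing the ratio toward one. Instead, use never-hypoxic diploids at the same passage, which should keep their size. For both exposed fractions, calculate log2(area / reference median). Measure every fraction after sorting and again at the passage of use, confirming ploidy by DNA cytometry. Evidence for this drift comes from one cell line, so compare early and late measurements to test for it in yours.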